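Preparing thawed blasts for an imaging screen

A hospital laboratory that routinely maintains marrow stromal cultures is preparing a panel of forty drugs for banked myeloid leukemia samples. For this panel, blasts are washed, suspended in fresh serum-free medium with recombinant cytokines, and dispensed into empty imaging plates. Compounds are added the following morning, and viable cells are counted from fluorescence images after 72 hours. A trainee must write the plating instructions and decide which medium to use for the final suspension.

The choice of suspension medium depends on what the blasts will meet in the well. When they are added to a living stromal monolayer, fresh serum-free medium carries a risk that the layer will lift and trap cells in aggregates that cannot be segmented. Such assays benefit from delivering the blasts in medium conditioned on stroma for three days.

These blasts go into empty plates. With no feeder layer to detach, conditioning has no protective job to do, and it would introduce undefined secreted factors into an assay supported by known cytokines. The fresh medium should be kept.

The instructions should specify a viable cell count after washing and a suspension density equal to the desired cells per well divided by the dispensed volume. For example, 8,000 cells in 40 µL requires 200,000 cells per mL. Mix gently during dispensing, include vehicle and cell-killing controls, and keep the solvent concentration constant. Let the cells settle before imaging, confirm that nuclei are separable, and express viable counts relative to vehicle before fitting the curves.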